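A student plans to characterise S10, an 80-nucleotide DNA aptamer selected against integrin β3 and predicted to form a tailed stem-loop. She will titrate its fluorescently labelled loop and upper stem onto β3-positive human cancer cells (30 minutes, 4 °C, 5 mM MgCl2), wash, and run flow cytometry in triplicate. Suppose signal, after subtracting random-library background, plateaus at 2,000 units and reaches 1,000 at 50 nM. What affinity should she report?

For single-site binding, the concentration giving half the plateau signal equals the dissociation constant, provided that free probe is close to added probe and binding is near equilibrium. Here 1,000 units is half of 2,000, which points to 50 nM.

Probe depletion is the first thing to size up. As a rough estimate, 200 µL at 50 nM contains 10 pmol of aptamer, while 300,000 cells with 100,000 to a million receptors each offer 0.05–0.5 pmol of sites. Half occupancy would consume at most a few percent of the probe, too little to shift the midpoint appreciably.

Timing is the second. With a plausible association rate of roughly 10⁵ per molar per second, binding at 50 nM would approach equilibrium with a half-time of about a minute, well within 30 minutes. Even tenfold slower binding in the cold would be over 80% complete. Washing loses some bound probe, but consistent washes remove about the same fraction at each concentration, lowering the plateau without moving the midpoint.

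Truncation could also alter the fold or remove contacts present during selection. However, the probe retains the loop and its supporting stem, the likeliest binding element, and saturable binding above library background at tens of nanomolar argues against a seriously disrupted fold. Full-length S10 might bind somewhat differently, but that would not invalidate the value for the molecule actually titrated.

She should report an apparent Kd of about 50 nM for the labelled, truncated S10 on these β3-positive cells at 4 °C in 5 mM MgCl2, with the confidence interval from fitting the full titration.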